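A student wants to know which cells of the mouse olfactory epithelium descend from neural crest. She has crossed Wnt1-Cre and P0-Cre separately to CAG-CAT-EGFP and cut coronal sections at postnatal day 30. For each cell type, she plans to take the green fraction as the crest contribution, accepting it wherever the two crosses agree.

A descendant is counted only after three successes, each conditional on the last:

Labelled fraction = Cre-lineage fraction × P(recombination) × P(expression) × P(detection).

A reporter that zeroes any factor makes both drivers agree on zero. CAG-CAT-EGFP can miss receptor neurons with either driver while marking their neighbours, yet P0-Cre with ROSA26-lacZ marks some. So add ROSA26-lacZ. Accept a zero only after showing recombination when your Cre acts, and near-complete neuronal labelling at day 30 after germline Cre. Results differ between laboratories, so check these factors in your own mice.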